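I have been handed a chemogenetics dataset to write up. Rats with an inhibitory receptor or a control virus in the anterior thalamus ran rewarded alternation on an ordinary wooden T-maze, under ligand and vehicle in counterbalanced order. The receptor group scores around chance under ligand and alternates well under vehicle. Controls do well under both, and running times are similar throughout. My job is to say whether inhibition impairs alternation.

These scores come from rats choosing with whatever cues they can use, whether landmarks, direction or features of the arms. After partial silencing, arm features can keep accuracy high and conceal a deficit, which is the reason for rotating a maze between sample and choice. But my inhibited rats are already at chance, so nothing is propping up their performance. I don't need rotation to answer this question. I will test the virus-by-drug interaction as usual and, if it holds, report impaired alternation without claiming which cue the rats lost.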